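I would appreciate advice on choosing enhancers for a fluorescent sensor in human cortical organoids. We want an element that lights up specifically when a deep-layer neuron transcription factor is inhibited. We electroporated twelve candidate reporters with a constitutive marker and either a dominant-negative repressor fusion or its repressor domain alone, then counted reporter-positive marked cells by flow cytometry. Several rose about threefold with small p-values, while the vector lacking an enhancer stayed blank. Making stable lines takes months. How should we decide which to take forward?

Choosing on those p-values could commit you to a sensor that reports only a general effect of the fusion. Unrelated enhancers can climb roughly 2- to 4-fold over a repressor-only control, even while an enhancerless vector remains blank. That range is tentative and comes from retina, so establish the organoid background first.

Clone one or more enhancers from unrelated cell types in your organoids into the sensor backbone. Choose ones that give measurable signal on harvest day, and exclude any whose activity or lineage your factor specifically governs.

Retest the candidates beside these references with each effector, using around four biological replicates in each of two separate batches. Add known induced and repressed reporters if available.

For every reporter, take F as the ratio of mean positive percentages, fusion over repressor alone. Score candidates by S = F(candidate)/F(reference). Advance those that increase significantly and whose adjusted confidence interval for S stays above 1 in both batches, checking that tiny baselines have not inflated F. If the reference also triples, a threefold candidate has shown no specificity.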